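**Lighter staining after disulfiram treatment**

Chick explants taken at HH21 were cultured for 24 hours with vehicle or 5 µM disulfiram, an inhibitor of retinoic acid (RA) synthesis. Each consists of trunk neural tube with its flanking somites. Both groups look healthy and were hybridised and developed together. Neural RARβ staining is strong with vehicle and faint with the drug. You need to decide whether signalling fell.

Dismissing the faint stain as a reporter failure would overlook the expected drug effect. RARβ is misleadingly weak in the late chick tailbud, where activity should be mapped with Crabp2 and checked by local inhibition. These explants contain trunk neural tube, in which RARβ is a useful readout, and the vehicle group shows strong expression in the very tissue being scored. Keep the probe, confirm that the difference holds across independent explants, and report a qualitative reduction in RA signalling.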